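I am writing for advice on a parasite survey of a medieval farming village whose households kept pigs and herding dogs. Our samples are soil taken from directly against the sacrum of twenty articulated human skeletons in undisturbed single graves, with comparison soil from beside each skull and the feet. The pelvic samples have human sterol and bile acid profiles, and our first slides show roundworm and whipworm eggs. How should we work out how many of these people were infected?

You can proceed with ordinary microscopy. Human-looking lipids need a host DNA check when a loose coprolite might have been left by a village dog. Your soil comes from where the bowel decayed inside an articulated human body, so the burial already identifies the host.

Disaggregate an equal, weighed amount of each sample, microsieve it and concentrate the eggs. Identify them by shape, wall structure and size, then calculate eggs per gram. Process the skull and foot samples identically. Score a person as positive when eggs are concentrated at the pelvis and absent or much scarcer in that grave's comparison soil. Similar counts throughout suggest contaminated grave fill, so mark those burials as indeterminate.

For each parasite, report positive individuals over assessable individuals, with a binomial confidence interval, which will be wide with twenty graves. Treat the proportion as a minimum, since eggs decay and light infections are easily missed. Avoid reading egg concentration directly as worm burden. You can report the positive burials as human infections without sequencing for the host.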